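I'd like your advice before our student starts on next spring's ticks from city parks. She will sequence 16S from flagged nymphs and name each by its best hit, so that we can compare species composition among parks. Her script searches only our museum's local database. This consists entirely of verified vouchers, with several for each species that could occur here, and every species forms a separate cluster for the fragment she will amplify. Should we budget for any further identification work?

Each name her script returns is inherited from the specimen behind the closest sequence, so it depends on how that specimen was identified and which species were available to match. In a public database, this can go wrong even with an identical sequence, as when *Ixodes acuminatus* 16S retrieves a mitogenome labelled *I. ricinus*. For that kind of search, I would ask her to check candidate coverage and place both queries and hits in a tree with independently identified material.

Your museum's database already meets those requirements. She cannot hit an unverified record, every candidate is there to compete, and the species are distinct over the very fragment she is reading. The best hit is therefore the appropriate identification.

Have her inspect the chromatograms, trim primers and poor ends, and confirm as usual that each match is close and spans the read. She should repeat failed reactions and log the voucher number alongside each name. Budget for the 16S sequencing alone, and let her compare the parks using the top hits.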